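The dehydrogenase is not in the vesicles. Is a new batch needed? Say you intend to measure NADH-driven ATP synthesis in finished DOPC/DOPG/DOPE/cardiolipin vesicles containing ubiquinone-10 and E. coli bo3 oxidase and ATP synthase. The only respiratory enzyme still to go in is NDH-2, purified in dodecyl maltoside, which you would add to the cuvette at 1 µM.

Keep the batch. The enzyme that calls for rebuilding is ETF:quinone oxidoreductase. Added to completed vesicles at around 0.5 µM or higher, it moves electrons yet impairs ATP production, so it has to join the oxidase and synthase before detergent removal.

Your assay uses only NDH-2, which supports ATP synthesis in these vesicles when added directly at 1 µM, despite coming in the same detergent. Put it in the cuvette, start with 5 mM NADH, and subtract a parallel reaction containing 100 µg/mL gramicidin A. Report the difference as gradient-driven synthesis.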